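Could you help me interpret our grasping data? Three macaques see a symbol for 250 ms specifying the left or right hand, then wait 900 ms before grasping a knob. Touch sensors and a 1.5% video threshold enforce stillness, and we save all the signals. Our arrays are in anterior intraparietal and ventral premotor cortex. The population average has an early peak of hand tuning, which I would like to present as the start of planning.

Begin with the hands, because twitches below 1.5% can differ by instruction and generate such a peak.

1. Reference each hand's video luminance and centroid to values before the symbol.
2. For each monkey, decode the instructed hand from accepted trials' cue and delay motion, using cross-validated linear discriminant analysis against shuffled labels.
3. Check whether monkeys with chance-level motion decoding still show the peak, and base your planning claim on them.

Wherever motion predicts the hand, report the tuning as possibly movement-related. Excluding isometric contraction would also require electromyography.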